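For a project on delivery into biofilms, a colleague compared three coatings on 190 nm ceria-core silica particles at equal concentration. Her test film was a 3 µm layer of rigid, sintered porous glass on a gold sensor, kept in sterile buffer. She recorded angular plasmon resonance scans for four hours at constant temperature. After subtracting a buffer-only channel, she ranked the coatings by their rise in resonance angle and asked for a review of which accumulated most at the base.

The film here is rigid glass, with no cells or soft matrix to loosen, so her ranking by angle is appropriate.

Early angles become misleading in living biofilms because the material nearest the gold can loosen during exposure. That lowers the local refractive index and can hide the contribution of arriving particles for hours, making minimum reflectivity the better early indicator. A sintered layer stays in place. Particles entering its lowest 300–400 nm replace buffer with material of higher refractive index, and the angle rises with no competing loss of film.

She should go ahead as planned. For each coating, she can report Δθ = θ(t) − θ(injection), less the buffer channel's change, together with the variation between repeats. Because size, core material and concentration match, a larger sustained shift indicates more accumulation near the gold. There is no need to rerank by dip depth or to extend the run to wait out an early decline. Her conclusion should state that it describes transport through the porous glass layer.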